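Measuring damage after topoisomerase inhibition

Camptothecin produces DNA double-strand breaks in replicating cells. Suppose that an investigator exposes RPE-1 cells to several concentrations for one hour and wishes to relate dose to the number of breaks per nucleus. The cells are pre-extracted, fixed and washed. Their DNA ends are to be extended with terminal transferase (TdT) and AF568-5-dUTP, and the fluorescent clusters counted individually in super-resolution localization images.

The first priority is the fraction of ends that acquire any dye. Tail length and brightness are secondary. Conventional TUNEL recipes, which run for an hour with excess natural dNTPs, serve this aim poorly. TdT appears to favour natural substrates strongly over bulky ones, so an end may be extended and yet remain invisible.

The reaction should therefore be both dye-rich and long. Each coverslip receives about 100 µL of TdT buffer with 50 µM dye-dUTP, 10 µM total natural dNTPs and roughly 4 µL of kit enzyme. Incubation lasts 12 hours at 37 °C in darkness, with thorough humidification. Three PBS washes and a 30-minute block precede any antibody staining.

These values are empirical starting points, and the proportion of breaks detected has not been established. Time and dNTP concentration should be varied at a single drug dose until background-subtracted counts reach a plateau, with few clusters in the absence of TdT. Because other 3′ ends are also substrates, specificity requires its own check: overlap with Ku or MRE11 should rise after break induction but not after fork stalling alone.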